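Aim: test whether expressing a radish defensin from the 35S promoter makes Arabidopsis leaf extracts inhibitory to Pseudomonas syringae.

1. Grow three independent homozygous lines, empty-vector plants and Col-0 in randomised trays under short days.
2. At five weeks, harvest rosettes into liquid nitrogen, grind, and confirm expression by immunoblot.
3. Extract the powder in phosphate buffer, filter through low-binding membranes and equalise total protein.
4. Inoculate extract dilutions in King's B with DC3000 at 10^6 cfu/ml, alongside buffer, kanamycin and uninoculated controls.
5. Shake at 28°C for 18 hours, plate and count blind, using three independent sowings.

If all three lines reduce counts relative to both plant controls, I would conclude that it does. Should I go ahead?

Radish defensins are chiefly antifungal, and their activity is often weakened by salts and divalent cations. King's B contains magnesium, so inhibition of Pseudomonas could be small or absent. Some peptide might also remain with the cell wall debris during phosphate extraction, although low-binding filters limit later losses. These factors would complicate a negative result, but none would create the reduction on which the proposed conclusion depends.

A false positive could arise from the plant's own chemistry, since ground Arabidopsis releases antibacterial glucosinolate products. However, Col-0 and empty-vector extracts undergo the same processing and provide that background. The empty vector also accounts for the selectable marker, while agreement among three independent lines makes an insertion-site effect unlikely. Equalising protein limits differences in extract strength, and filtration with uninoculated controls addresses contaminating leaf microbes.

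The readout suits the question. Colony counts avoid interference from leaf pigments and precipitates. Cultures may approach saturation by 18 hours, but that would tend to conceal modest inhibition. A cationic peptide could in principle clump cells and lower counts, though substantial clumping seems unlikely in diluted extract shaken in a cation-rich medium.

Defensin expression might also alter the plant's own defences, so that another compound causes the inhibition. That would matter for a claim that the peptide kills bacteria directly. The stated claim is only that expressing it makes the extracts inhibitory, which holds by either route.

Go ahead as planned. If all three lines reduce counts relative to both plant controls, the risk of a misleading result appears low, and the conclusion can be drawn with reasonable confidence for these extracts under these assay conditions.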